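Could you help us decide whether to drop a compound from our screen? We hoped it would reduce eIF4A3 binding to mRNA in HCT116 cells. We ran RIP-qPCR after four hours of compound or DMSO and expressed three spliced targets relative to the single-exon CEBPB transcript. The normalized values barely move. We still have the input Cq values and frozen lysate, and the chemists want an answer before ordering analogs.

Keep the compound for now. Both eIF4A3 and Casc3 can occupy single-exon RNAs, so losing binding from CEBPB and your targets together could leave those ratios flat.

1. Split each lysate into input, anti-eIF4A3, and matched IgG samples.
2. For all four amplicons, compute percent input as 100 × (input volume / IP lysate volume) × 2^(Cq_input − Cq_IP).
3. Divide specific by IgG recovery, and advance the compound if target recovery and enrichment fall reproducibly.
4. Check CEBPB after eIF4A3 knockdown, since evidence on intronless references is mixed. Unchanged, IgG-level recovery would support your original reading.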